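Jaccard similarity is meant to show how repeatably populations evolve. It divides shared mutated genes by all mutated genes. Mutations that appear briefly in one population lower it, even when lasting changes are equally alike. In general, a comparison misleads when its subjects differ in a side ingredient of the score.

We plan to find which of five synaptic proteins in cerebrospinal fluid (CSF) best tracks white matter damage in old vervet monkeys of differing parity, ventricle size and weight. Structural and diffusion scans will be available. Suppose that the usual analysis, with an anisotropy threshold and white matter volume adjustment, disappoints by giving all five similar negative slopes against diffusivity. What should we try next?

A side ingredient common to every measurement could make unlike candidates look alike.

- Brief mutations correspond to enlarged ventricles.
- Lowered similarity corresponds to possibly diluted proteins and CSF-inflated diffusivity.
- Falsely poor repeatability corresponds to five falsely convincing damage markers.

In older humans, such slopes can survive both usual safeguards. In vervets, this explanation remains a suspicion. Ventricles cannot be filtered out like mutations, so regress their volume on intracranial volume and add the standardised residual to each protein's model separately. Compare coefficients and confidence intervals before and after. Follow up proteins whose slopes hold, and report those that shrink substantially as unresolved, since enlargement also reflects real degeneration.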